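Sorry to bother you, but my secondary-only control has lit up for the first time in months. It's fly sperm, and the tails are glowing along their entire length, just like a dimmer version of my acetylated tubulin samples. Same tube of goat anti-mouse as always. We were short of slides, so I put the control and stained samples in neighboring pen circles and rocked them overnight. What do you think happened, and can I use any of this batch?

Most likely some acetylated tubulin antibody crossed into the control circle during the overnight rocking. Pen barriers can fail, especially with detergent in the buffer, and sperm axonemes are so heavily acetylated that a trace of primary will light up the whole tail. It could also have crossed when you washed the circles together.

Less likely, primary got into your block or secondary through a shared tip. Autofluorescence or nonspecific secondary binding would be surprising after months of clean controls, unless your fixation or imaging settings changed.

To check, run these on separate slides, with fresh block and separate wash jars:

- Repeat the secondary-only control with your usual tube. If it is clean, the tube is fine and stray primary was almost certainly the cause.
- Try another tube of anti-mouse alone. If only your usual tube gives signal, replace it.
- Leave one sample without antibodies. If that glows too, it is autofluorescence, so check your settings and make fresh fixative.

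You can probably use some of the batch. If all the stained circles had the same primary mix, the leak would have done little more than dilute it, so they should be fine for tail morphology, length and counts once the repeat control is clean. I would redo intensity comparisons and publication images, because antibody concentrations are uncertain and you have no valid background measurement. If neighboring circles held different primaries, repeat those too, especially other mouse antibodies, which your secondary cannot distinguish from the tubulin antibody. Image the batch now, including the control at identical settings, so you have it for comparison.

Next time, incubate the slides flat in a humid box without rocking, which small drops don't need. If you must share a slide, put the circles at opposite ends, let the pen dry fully, and aspirate and rinse each separately before any shared wash, starting with the control.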